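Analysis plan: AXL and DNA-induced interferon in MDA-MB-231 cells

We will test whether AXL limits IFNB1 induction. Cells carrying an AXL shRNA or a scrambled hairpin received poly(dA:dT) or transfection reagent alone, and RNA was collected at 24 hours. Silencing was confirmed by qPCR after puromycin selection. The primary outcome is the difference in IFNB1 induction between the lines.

Before interpreting IFNB1, we will quantify AXL in the harvest RNA from all four groups. Stimulation can restore a silenced transcript even when control levels stay flat, so the earlier validation is insufficient. Evidence for this is limited, and we will check it directly.

Separately for mock and stimulated samples, we will calculate the fraction remaining, R = 2^−(ΔCq_knockdown − ΔCq_control), where ΔCq is AXL Cq minus reference Cq. If stimulation moves R toward 1, we will report a null IFNB1 result as inconclusive and repeat the comparison with an AXL knockout.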